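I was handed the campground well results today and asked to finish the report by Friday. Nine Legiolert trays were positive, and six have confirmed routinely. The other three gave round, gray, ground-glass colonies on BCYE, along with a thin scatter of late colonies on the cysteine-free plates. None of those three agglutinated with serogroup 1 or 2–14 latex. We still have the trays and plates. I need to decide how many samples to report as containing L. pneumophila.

Ordinarily I would close those three as false positives, but both tests can wrongly reject the same isolate. Some environmental L. pneumophila grow slowly and sparsely without cysteine and are also latex-negative. Restreaking to exclude carryover would not decide it, because that growth can persist.

Since the colonies look typical, I will enter "presumptive L. pneumophila, identification pending" and request mip qPCR on the well fluid or duplicate MALDI-MS, requiring at least one score above 2.00. Identification by either confirms the species. Until then, my count is six confirmed and three presumptive.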